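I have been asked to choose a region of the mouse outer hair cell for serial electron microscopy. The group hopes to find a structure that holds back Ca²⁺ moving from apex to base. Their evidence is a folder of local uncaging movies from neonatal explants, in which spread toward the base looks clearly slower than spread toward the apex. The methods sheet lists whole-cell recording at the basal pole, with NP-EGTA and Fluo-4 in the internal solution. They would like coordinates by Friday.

Before hunting for a barrier, I need to know whether the delay exists without the electrode. The slow direction points straight at it. NP-EGTA is a chelator, and an open pipette keeps supplying it while washing out the cell's own buffers. This probably makes a sink near the base. Patching can cut apparent speed to roughly a third and make one direction look twice as fast as the other, so we could spend months sectioning for nothing. Moving the pipette to mid-cell is untested and would leave it in the path.

I will therefore repeat the measurement in intact cells.

1. I will make 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM.
2. Immediately before loading, I will dilute both to 20 µM in DMEM with 250 µM sulfinpyrazone to limit dye extrusion.
3. I will incubate the explants for 40 minutes at 37°C, wash three times with L-15, and image right away at room temperature, confocally if neighboring cells add background.
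4. I will aim a UV spot about 5 µm across at the apex or base of an unpatched cell. I will begin near 5 ms and stop increasing the duration once the far end responds measurably.
5. I will convert each pixel to (F − F₀)/F₀, using its preflash mean as F₀, and map this over axial position and time. The slope of distance against half-rise time gives the speed.
6. Since ester loading leaves concentrations unknown, I will compare directions within each batch at similar amplitudes.

If larger responses have longer plateaus, I will suspect dye saturation and weaken the flash. A late peak away from the spot would suggest release from stores.

The sink explanation is an inference, and a small real asymmetry is possible. I will choose coordinates only if the unpatched cells show one.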